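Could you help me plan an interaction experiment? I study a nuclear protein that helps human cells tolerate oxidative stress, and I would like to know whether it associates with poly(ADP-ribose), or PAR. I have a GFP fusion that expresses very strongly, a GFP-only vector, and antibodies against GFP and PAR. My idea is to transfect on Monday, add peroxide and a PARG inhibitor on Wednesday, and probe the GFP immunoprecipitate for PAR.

Spend Wednesday finding out whether your transfected cells still make PAR. A protective protein in excess may prevent the very signal you want to recover, as CHD6 does. Your immunoprecipitate could then be blank even if the protein binds well, and blocking degradation would not make up for the missing synthesis.

Give fusion and GFP-only cultures 5 µM PARG inhibitor, with or without 1 mM peroxide, for an hour, and compare total PAR. If both respond well, keep your plan.

If the fusion flattens the response, use PAR as the bait. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR, quench with free biotin and wash. Lyse unstressed cells with protease, PARP and PARG inhibitors, then mix 2 mg of extract with 5 µL of packed beads for two hours at 4°C. Wash, elute and probe for GFP.

Include biotin-only beads and GFP-only extract, which should give empty eluate lanes, and GFP-CHD4, which must bind before you trust a negative. Specific capture shows association, whereas a claim of direct binding will need purified protein.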